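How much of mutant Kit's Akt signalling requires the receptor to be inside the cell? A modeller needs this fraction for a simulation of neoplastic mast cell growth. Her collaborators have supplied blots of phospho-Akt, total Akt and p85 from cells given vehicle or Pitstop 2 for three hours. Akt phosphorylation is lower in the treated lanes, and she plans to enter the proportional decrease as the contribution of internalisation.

The three hours of clathrin blockade come with no measurement of mature Kit. That is long enough for the receptor to be degraded, apparently after diversion into filipin-sensitive uptake.

Let A be phospho-Akt divided by total Akt, R be mature Kit divided by p85, and q be output per receptor. In a simple proportional model, A = Rq. Dividing treated values by vehicle values gives A/A₀ = (R/R₀)(q/q₀).

The modeller wants 1 − q/q₀. This equals her proposed 1 − A/A₀ only when R = R₀, and it describes location only when Kit is actually at the surface. Losing half the receptor would mimic a 50% dependence on internalisation. Dividing by R cannot repair the experiment, because surviving Kit may have entered through rafts.

She needs new samples given 50 µM Pitstop 2 and 1 µg/mL filipin jointly for three hours, beside vehicle and each agent singly. She should calculate the fraction only if the 160 kDa band is maintained, imaging places Kit at the membrane, and filipin alone leaves A essentially unchanged. These checks matter because findings conflict across laboratories and the double block's signalling effects remain unestablished.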